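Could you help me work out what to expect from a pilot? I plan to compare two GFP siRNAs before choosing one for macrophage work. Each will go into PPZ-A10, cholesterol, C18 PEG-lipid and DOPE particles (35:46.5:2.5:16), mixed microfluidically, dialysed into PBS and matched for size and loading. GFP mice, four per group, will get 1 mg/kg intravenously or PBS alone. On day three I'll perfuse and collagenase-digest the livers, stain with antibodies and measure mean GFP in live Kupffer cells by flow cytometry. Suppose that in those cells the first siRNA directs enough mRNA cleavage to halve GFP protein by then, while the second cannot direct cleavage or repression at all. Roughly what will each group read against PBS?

I'll start with what the cytometer sees, which is GFP plus the cell's own green fluorescence. The halving is already specified at the protein level in Kupffer cells, so I needn't discount it again for delivery or GFP turnover. Kupffer cells are quite autofluorescent, though, and that background won't fall. If it makes up a tenth of the PBS signal, a true halving reads as 55%, and if it makes up a fifth, 60%. It would have to rival the GFP itself to push the reading to 75%, which seems unlikely in a bright reporter line. Liver cells from a GFP-negative mouse would measure it directly.

Next I wonder whether the second siRNA could move the signal without silencing anything. Kupffer cells take up particles avidly, and ionizable lipid or unmodified RNA can activate them, altering cell size or reporter expression, or drawing in monocytes. PBS doesn't control for that. To mimic the first siRNA, however, this would need to remove something approaching half of the GFP and persist to day three. After a single 1 mg/kg dose, particularly with chemically modified siRNA, I'd expect a much smaller shift, and the matched particles should share most of it. Gating on F4/80-high, TIM-4-positive cells would keep recruited monocytes out of the comparison.

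So, with PBS set at 100%, I expect the first siRNA to read roughly 50 to 60%, approaching 50% after background subtraction, and the second to read roughly 100%, within ordinary variation between mice. The pilot should distinguish them and point to the first for the macrophage work.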